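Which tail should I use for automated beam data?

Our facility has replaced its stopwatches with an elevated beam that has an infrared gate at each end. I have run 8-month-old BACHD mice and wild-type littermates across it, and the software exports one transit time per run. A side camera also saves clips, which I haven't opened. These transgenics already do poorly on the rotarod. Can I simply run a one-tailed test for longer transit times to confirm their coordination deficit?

Best answer: Use both tails, and open those clips. BACHD mice can cross a beam sooner than wild-types while slipping more, and your proposed test would miss that difference entirely. The gates register arrival precisely, but they cannot see footing. Poor braking or eagerness to get off a height might shorten a run, although neither explanation has been tested.

Have someone blind to genotype count slips and falls in each clip. Calculate each mouse's mean transit time and mean slips, compare both between genotypes, and plot one against the other. Quick crossings with extra slips, together with your rotarod result, point to impairment.

The expected direction depends on the line, its age and the task. On the pole, BACHD mice can be quicker from 2 through 12 months, and so can young N171-82Q mice, whereas heterozygous zQ175 mice tend to be slower at 6 months. These patterns rest largely on one lab's work and other reports are mixed, so check them on your own rig before making transit time an endpoint.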